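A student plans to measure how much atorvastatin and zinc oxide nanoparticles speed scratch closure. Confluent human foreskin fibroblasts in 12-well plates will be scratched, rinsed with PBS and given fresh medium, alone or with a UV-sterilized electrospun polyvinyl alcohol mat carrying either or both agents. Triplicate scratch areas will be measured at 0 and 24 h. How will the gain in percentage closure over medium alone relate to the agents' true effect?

Your treated wells receive polymer as well as the agents, so start with what the mat does in medium. Unless it is crosslinked or heat-treated, electrospun polyvinyl alcohol swells and largely dissolves. A piece weighing roughly 5 to 10 mg in 1 mL gives up to 0.5 to 1% polymer. That is unlikely to be toxic, but it can change viscosity, protein adsorption on the scratched plastic and cell spreading. Any surviving gel can rest on the cells or disturb the wound edge when lifted.

These effects need not be large to matter. If the agents added, say, 20 percentage points of closure, a mat effect of 5 to 10 points would substantially distort your estimate. That is plausible at these polymer levels, and nothing in the design separates the two. Scratching and PBS rinsing, by contrast, are shared by all wells and should cancel.

The UV step also does more than sterilize. Atorvastatin absorbs germicidal UV and can photodegrade, while illuminated zinc oxide generates oxidants that could increase the loss in the combined mat. A brief exposure of a dry mat probably leaves most of the drug intact, so I would rank this second, but prolonged exposure could make the combination look falsely weak.

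The gain over medium alone will therefore measure the whole sterilized dressing, and you cannot assign it to the agents. It will overstate their effect if the polymer helps closure and understate it if the mat hinders the cells, and only a test can settle the direction and size. Add an unloaded mat of the same mass, irradiated and handled identically. Loaded minus unloaded mat then gives the agents' contribution, and unloaded mat minus medium gives the carrier's. I would also compare atorvastatin content before and after UV by HPLC, especially in the combined mat.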